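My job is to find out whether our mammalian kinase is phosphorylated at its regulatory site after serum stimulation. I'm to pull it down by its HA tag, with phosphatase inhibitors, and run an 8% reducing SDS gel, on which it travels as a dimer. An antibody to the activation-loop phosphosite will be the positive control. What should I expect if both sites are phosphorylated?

I notice that I'd be judging each phosphate through a single binding site, on a protein that still has its partner attached. Partners can cover sites, and then a weak signal reflects poor access however much target there is.

The immune receptor Siglec-1 does this. It holds sugars on its own cell, and one good antibody undercounts it until those sugars are removed, while another is hardly affected.

My equivalent of the sugars is the second subunit. I could get a clear activation-loop band, a blank for the regulatory site, and report that only one is phosphorylated. I couldn't deduce which would be hidden, but that pattern is known for a kinase dimer, on thin evidence.

So an SDS-resistant dimer can mask a phosphosite, or SUMO, even on the membrane, and my control can't vouch for the other antibody. I need monomers. I'll split the beads, prepare one share normally, and leave the others in reducing 2× SDS loading buffer at 95°C, guessing at 5, 15, 30 and 60 minutes. On the HA blot, monomer must rise as dimer falls, or I may just be losing protein. Then I'll probe the mildest nearly complete conversion for the regulatory site, next to the normal share.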